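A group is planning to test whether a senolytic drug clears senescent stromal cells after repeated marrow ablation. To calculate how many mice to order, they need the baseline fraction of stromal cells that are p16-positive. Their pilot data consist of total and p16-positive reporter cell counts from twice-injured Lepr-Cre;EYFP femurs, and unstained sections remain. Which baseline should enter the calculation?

Most would divide positive reporter cells by all reporter cells. But injured stroma produces adipocytes that inherit EYFP. With cell numbers N and positive rates r for adipocytes (a), stroma (s) and others (o), that fraction equals

(Na·ra + Ns·rs + No·ro)/(Na + Ns + No).

After repeated injury, Na·ra probably dominates the numerator, so the fraction can rise while rs stays constant. To isolate rs, co-stain p16, perilipin and LepR, assigning nuclei in z-stacks. For each mouse, calculate the p16-positive fraction among perilipin-negative, LepR-positive reporter cells. Use its mean and variance to size the experiment.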